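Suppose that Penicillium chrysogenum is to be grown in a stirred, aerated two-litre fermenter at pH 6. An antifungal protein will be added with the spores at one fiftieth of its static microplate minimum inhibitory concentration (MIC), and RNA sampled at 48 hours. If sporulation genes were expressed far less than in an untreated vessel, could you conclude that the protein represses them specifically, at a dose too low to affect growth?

Model answer: The words "too low to affect growth" rely on a measurement from another apparatus. Wherever aeration, mixing and scale change together, an inhibitor's working range may change too, so a nominally gentle treatment can be severe.

If that happens between plate and fermenter, the treated culture will be stunted and developmentally behind. Its sporulation genes could be quiet simply because it has not reached that stage, and delay would be mistaken for specific repression. AfpB shows that the risk is real. Added at inoculation to strongly shaken Penicillium digitatum, it can stop growth around MIC/60 and leave about 5% of normal biomass at MIC/130, even with more nutrients and spores. The mechanism is unknown, so a similar shift in this fermenter remains only a possibility.

The conclusion therefore needs growth data from the fermenter itself. Titrate there under final conditions, in twofold steps from MIC/16 to about MIC/1,000 with an untreated run, extending as needed. Choose the dose by weighed biomass, and confirm the treated-to-control ratio when sampling RNA. To examine the acute response instead, which is a separate question, treat pregrown mycelium for one to three hours.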